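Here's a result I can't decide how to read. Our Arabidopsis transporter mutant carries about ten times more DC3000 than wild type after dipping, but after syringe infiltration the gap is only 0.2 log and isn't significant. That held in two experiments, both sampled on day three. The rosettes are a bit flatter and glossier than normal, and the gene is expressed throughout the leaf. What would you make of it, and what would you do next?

My best bet is that more bacteria are getting in, since infiltration bypasses the surface and removes most of the difference. Glossy leaves point first to an altered cuticle, which could change wetting and inoculum retention. Defective stomatal closure comes next, and expression throughout the leaf is compatible with either.

I'd dip again and count at about one to four hours, with and without surface sterilization, then on days one and three. More total bacteria at the start suggests retention, whereas equal totals with more inside suggests entry. Normalize to leaf area, and keep Silwet identical.

Alongside that, put droplets of 0.05% toluidine blue on leaves for two hours and rinse. Staining indicates a permeable cuticle, which would justify wax and cutin analysis. For stomata, measure density, then apertures after an hour with bacteria, flg22 or ABA. If closure fails, dip with coronatine-deficient DC3000, which should regain much of its virulence on the mutant.

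Before ruling out a defect inside the leaf, infiltrate at around OD 0.0002 and count on day two, because a day three plateau can hide a real difference. Wild-type DC3000 can also hide one, probably because coronatine suppresses salicylic acid defenses. That doesn't happen in every system, so check by infiltrating the coronatine-deficient strain alongside it. A clear gap with that strain would mean that entry isn't the whole story. If early entry is equal and the gap appears later, look for increased water soaking, particularly if only the dipped plants were covered. Confirm whichever phenotype emerges with a second allele or complementation.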